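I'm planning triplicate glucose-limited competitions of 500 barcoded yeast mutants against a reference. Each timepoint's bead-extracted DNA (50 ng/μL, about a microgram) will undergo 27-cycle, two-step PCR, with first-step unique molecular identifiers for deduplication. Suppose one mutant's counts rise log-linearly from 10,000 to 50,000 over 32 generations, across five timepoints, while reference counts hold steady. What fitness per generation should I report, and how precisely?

My starting point is the change in the mutant-to-reference ratio, which is fivefold, giving ln(5)/32 = 0.050 per generation.

Could lucky early amplification distort that? Barcode counting relies on plentiful templates and similar amplicons, and pooled yeast is just the material it was developed for. A microgram contains roughly 75 million haploid genomes, or 150,000 per mutant on average. Even with only a tenth captured, chance variation averages down to about 1%. The identifiers then collapse later duplicates, provided they are diverse enough and the tagging primers are removed. Jackpotting cannot plausibly explain a smooth fivefold rise.

I also wonder about unequal extraction or amplification between strains, but a constant bias shifts the intercept and leaves the slope alone.

For precision, the endpoint counts give a sampling error of roughly 0.0003 to 0.0005 per generation, assuming deduplicated counts and a comparably abundant reference. Variation between cultures will probably be larger, perhaps a few thousandths.

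I would report s ≈ 0.050 per generation on the natural-log scale, about a 5% advantage over the reference. I would fit ln(mutant/reference) against generations in each culture and quote the mean slope to three decimals, with its uncertainty calculated from the three slopes.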